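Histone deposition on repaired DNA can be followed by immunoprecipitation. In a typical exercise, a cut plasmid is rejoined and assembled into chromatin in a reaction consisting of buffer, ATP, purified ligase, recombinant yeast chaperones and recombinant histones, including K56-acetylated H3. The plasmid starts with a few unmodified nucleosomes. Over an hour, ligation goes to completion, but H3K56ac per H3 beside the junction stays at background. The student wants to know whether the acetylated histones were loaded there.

Divide H3K56ac IP/input by total H3 IP/input, compare each time point with the starting value, and take the result at face value. Loading acetylated H3 among unmodified nucleosomes should raise this ratio, so a flat trace means that little or none was loaded near the junction.

The same reading would be unsafe in living budding yeast. There, sirtuins appear to deacetylate H3K56 so soon after deposition at a repaired break that the ratio barely moves, and an inhibitor such as nicotinamide is needed to reveal even a passing rise. That difficulty requires an enzyme that removes the mark. This reaction is built from defined components and contains neither a sirtuin nor the NAD+ that sirtuins consume. Any acetyl mark that reaches the DNA remains intact, and nicotinamide would have nothing to inhibit.

Only the routine controls are needed. Confirm that the antibody recovers chromatin preassembled with acetylated H3, and check whether total H3 on the plasmid increased. If the antibody works and H3 is also unchanged, troubleshoot the assembly reaction, beginning with chaperone activity.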